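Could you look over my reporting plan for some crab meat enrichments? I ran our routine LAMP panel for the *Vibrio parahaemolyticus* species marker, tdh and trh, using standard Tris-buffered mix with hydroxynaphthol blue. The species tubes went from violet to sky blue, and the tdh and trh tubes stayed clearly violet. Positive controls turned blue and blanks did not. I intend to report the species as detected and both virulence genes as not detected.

Your plan is sound. The time to distrust this pattern is when the colour comes from a pH indicator, such as xylenol orange, in a weakly buffered mix. There, one primer set can amplify in a food extract yet release too little acid to shift the dye. Each target then needs checking in spiked food, with another readout for negatives from weak or unchecked targets.

You used hydroxynaphthol blue in a buffered reaction. It responds to the fall in free magnesium as amplification produces pyrophosphate, so your tubes have no pH threshold to cross. That concern gives you no reason to add gels or qPCR, and you can finish in the normal way.

1. Record the sample and control colours at your procedure's specified reading time.
2. Report *V. parahaemolyticus* as detected, with tdh and trh not detected in the portion tested.
3. State the portion size and the assay's usual detection limit, then release the results through your ordinary review.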